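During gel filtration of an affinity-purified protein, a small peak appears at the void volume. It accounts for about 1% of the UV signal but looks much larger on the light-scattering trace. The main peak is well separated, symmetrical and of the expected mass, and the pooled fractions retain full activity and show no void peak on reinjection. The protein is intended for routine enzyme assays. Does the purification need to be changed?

No, the purification is fine as it is. The void peak is almost certainly a trace of aggregate, and it looks large because light scattering scales with molar mass as well as concentration. A 1% species that is 100 times heavier than your protein scatters about as much as the whole main peak, so UV is the better guide to the amount.

The column has already removed it, and the clean reinjection shows that it isn't readily re-forming. With the expected mass and full activity, the pool is ready for your assays. Keep the same fraction boundaries and store it as usual, ideally in single-use aliquots. I would only revisit the method if the void peak grows in later preps or the specific activity falls.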